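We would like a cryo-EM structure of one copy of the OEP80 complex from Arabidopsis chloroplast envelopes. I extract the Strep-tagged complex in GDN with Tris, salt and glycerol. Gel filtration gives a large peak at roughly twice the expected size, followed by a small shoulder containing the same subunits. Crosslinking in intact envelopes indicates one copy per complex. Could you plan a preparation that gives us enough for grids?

The usual approach is to scale up and collect the shoulder, but that discards most of your protein. Your complexes probably pair after extraction, so try preventing this with an additive present from the start.

1. Screen additives, including arginine, by heating purified protein from 20 to 95 °C at 1 °C per minute, with buffer and water controls. Follow aggregation and unfolding. Hits are only candidates, since stability does not establish oligomeric state.
2. Test candidates in small purifications, beginning with 200 mM arginine. Recheck the pH, work cold and add detergent last.
3. Keep the additive in the affinity washes and elution.
4. Run gel filtration without arginine, in 20 mM HEPES pH 8.0, 150 mM NaCl and 0.02% GDN.
5. Compare treated and untreated preparations by blue-native PAGE, including the final concentrates. Choose the lowest dose giving mostly single complexes, and confirm all subunits by SDS-PAGE.

The evidence for arginine comes from a fungal mitochondrial relative, so let your gel decide before scaling up. Expect some pairs to remain in your class averages.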